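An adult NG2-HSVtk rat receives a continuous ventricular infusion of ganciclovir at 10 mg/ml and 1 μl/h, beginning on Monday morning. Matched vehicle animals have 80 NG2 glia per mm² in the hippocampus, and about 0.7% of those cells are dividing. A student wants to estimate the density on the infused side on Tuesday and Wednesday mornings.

NG2 glia divide when their neighbors die, and division exposes them to killing by ganciclovir.

**Why does 0.7% mislead?** It applies only at rest. Replacement divisions appear to make virtually every cell vulnerable within two days.

**What densities should the student predict?** At 240 μg daily, expect roughly 85% loss by Tuesday, leaving 80 × 0.15 = 12 per mm². By Wednesday, expect over 99% loss, leaving under one.

**How can this be checked?** Findings vary across labs, so count NG2/Olig2 double-positive cells on both days against vehicle controls.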